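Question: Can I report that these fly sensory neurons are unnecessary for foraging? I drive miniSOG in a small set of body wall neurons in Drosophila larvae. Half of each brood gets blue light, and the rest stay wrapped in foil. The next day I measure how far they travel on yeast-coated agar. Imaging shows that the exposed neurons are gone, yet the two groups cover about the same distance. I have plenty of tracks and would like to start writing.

Best answer: Matching tracks can come about in two ways. Either the neurons contribute little, or carrying the construct had already impaired them, leaving little for the light to remove. All your larvae express miniSOG, so neither more tracks nor better images can separate these explanations.

In C. elegans touch neurons, miniSOG can impair crawling without illumination. Labs' experiences are mixed, and neither the mechanism nor its reach into other cells is established. Test your own stock as follows.

1. Pick conditions where a deficit would show. For worm touch cells, that means undisturbed hermaphrodites on food. For your larvae, fix age, food, and temperature, exclude vibration and stray light, and verify that you can detect a known sluggish mutant.

2. Run four groups together: carriers and background-matched transgene-free larvae, each with and without blue light.

3. **Look first at foil-wrapped carriers minus foil-wrapped noncarriers.** This tells you whether your control was ever normal. Use distance traveled, because an animal can respond to prodding and still crawl poorly.

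4. Calculate the light effect as exposed minus wrapped noncarriers. The added ablation effect is exposed minus wrapped carriers, minus that light effect. Give each difference a confidence interval accounting for plate and day.

5. If wrapped carriers already travel less, you cannot call the neurons unnecessary. You have not shown that they matter either, since insertion or background could explain the deficit. Try independent insertions or weaker expression. If both carrier groups closely match noncarriers while the mutant is slow, your null is informative.

6. Confirm with reversible silencing. Express ACR1, feed retinal, and compare activating green light at about 520 nm with red light at 630 nm. Include larvae without retinal and larvae without expression, and measure this stock's baseline as well.

Hold the manuscript until you have the answer to step 3.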